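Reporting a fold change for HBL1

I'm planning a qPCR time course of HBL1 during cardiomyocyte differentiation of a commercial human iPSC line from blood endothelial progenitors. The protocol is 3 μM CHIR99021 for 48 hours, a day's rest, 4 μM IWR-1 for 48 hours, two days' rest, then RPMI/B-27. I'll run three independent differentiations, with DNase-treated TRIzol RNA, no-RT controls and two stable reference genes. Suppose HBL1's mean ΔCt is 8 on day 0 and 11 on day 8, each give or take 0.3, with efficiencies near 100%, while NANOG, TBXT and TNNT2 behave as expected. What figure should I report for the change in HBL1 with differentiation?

It helps to follow what your cells experience before they reach the TRIzol. They go through Wnt activation, Wnt inhibition and two days of rest, then receive fresh RPMI/B-27 about a day before the final harvest. Feeding or a long wait on the bench could briefly shift a transcript, but it would have to move HBL1 by three cycles relative to two stable references to explain your result. That is unlikely with ordinary handling, and TRIzol stops the response almost immediately. With NANOG, TBXT and TNNT2 behaving properly, you have good reason to think you sampled the intended states.

You might also wonder whether this is peculiar to your line, perhaps through some memory of its endothelial origin. Lines do differ in baseline expression and differentiation speed, so another could give a different magnitude. However, your comparison is within one line that is differentiating normally, and nothing here suggests aberrant behaviour. A second line would broaden the claim without changing the figure for this one.

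Your ΔΔCt is 11 − 8 = 3, so relative expression is 2^−3, or 0.125. Report an approximately eightfold decrease in HBL1 from day 0 to day 8 in these cultures, equivalent to 12.5% of the starting level. If the two uncertainties of 0.3 are independent, they combine to about 0.42 cycles, giving roughly a six- to elevenfold decrease. State whether that represents a standard deviation or standard error, and calculate the final interval from your three paired ΔΔCt values.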